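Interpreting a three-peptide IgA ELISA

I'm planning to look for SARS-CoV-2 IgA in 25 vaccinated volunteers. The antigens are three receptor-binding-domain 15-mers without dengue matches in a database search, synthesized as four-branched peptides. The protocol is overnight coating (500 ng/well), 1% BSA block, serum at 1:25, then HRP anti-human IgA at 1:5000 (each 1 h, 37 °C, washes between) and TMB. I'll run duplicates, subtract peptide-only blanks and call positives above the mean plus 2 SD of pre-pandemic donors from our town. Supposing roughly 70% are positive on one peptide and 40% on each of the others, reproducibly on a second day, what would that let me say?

The natural reading is that most of your volunteers have serum IgA recognising at least one linear stretch of the SARS-CoV-2 receptor-binding domain.

Could antibodies from past dengue be producing those positives? A database search cannot exclude every cross-reaction, but your cutoff comes from pre-pandemic donors in the same town, who should have broadly similar dengue exposure. Any binding it causes is therefore already built into the threshold. To push 40 to 70% of volunteers above a line that only a few percent of controls should cross, dengue antibodies would have to bind peptides with no sequence match and also be much more abundant in the volunteers. Nothing here suggests either, so dengue is an unlikely explanation.

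The straightforward reading holds. You could report reproducible IgA binding to SARS-CoV-2 peptides above local pre-pandemic levels, whether induced by vaccination or infection, in about 17 or 18 of 25 volunteers for one peptide and 10 for each of the others. The first peptide would be your leading candidate for the assay.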